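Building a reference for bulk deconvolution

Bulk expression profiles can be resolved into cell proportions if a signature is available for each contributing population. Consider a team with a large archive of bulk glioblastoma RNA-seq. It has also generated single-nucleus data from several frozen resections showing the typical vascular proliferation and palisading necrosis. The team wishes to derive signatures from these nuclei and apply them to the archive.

A population missing from the reference will have its bulk signal misassigned. In necrotic cancers, rejecting nuclei above the traditional 5% mitochondrial content risks exactly this, since regions dying before resection can supply numerous malignant nuclei far beyond that threshold.

Build the reference from a generous first pass. After ambient RNA correction, doublet removal and minimum count filters, admit every nucleus for which 100 × mitochondrial UMIs / total UMIs is about 50 or less. Regress that value out during SCTransform normalization, then cluster. Split any cluster high in mitochondrial transcripts into subclusters, as it may mix cancer cells with their neighbors, and assign identities from markers and inferred chromosomal gains and losses.

Let the tissue decide which subclusters earn signatures. Intact RNA is encouraging, but cleaved caspase-3 in adjoining sections or a crisply outlined mitochondrial region on a spatial expression map is more persuasive. Omit gene-poor groups that match no lineage.

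Support for the 50% figure is limited and comes from thyroid cancer. Deconvolve the archive twice, including and omitting these populations, to see which conclusions depend on them.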